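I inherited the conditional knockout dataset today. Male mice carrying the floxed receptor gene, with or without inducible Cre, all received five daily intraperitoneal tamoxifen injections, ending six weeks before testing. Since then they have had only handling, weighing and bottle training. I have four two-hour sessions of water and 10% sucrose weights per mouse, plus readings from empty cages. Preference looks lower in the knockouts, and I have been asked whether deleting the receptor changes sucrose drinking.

I should run the standard genotype comparison on the sessions we already have.

The injections made me pause, because an unfamiliar one given immediately before a short test can send water intake up and preference down while sucrose intake holds. Had these mice been dosed as the bottles went on, I would want consecutive days of vehicle injections first, continued until water returned to its usual level. But their last injection was six weeks earlier, and that response belongs to the day of injection. Both genotypes also had the same tamoxifen course. I have no reason to request saline sessions or a repeat.

I will subtract the empty-cage losses, convert weights to volumes and compute preference as 100 × sucrose / (sucrose + water). Then I will average across sessions within each mouse and compare genotypes, reporting effect sizes and confidence intervals for preference and both fluids. If the knockouts drink less sucrose and have lower preference, I will report that as a genotype difference in sucrose drinking.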